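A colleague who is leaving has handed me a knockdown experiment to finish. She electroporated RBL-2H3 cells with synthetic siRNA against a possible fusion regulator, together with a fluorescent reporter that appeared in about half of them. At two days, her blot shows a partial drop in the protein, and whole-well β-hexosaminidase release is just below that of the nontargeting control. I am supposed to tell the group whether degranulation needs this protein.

A quick verdict of "not needed" could mistake incomplete delivery for a weak biological role. Cells that missed the siRNA keep both their protein and their normal secretion, so they could explain the leftover band and conceal about half the inhibition.

The siRNA provides no drug resistance, so I will co-electroporate an empty plasmid with a mammalian neomycin-resistance cassette, starting with double the cells. Following 24 hours of rest, targeting and nontargeting groups will each get 0.6 mg/ml G418 for 24 hours. Short as that sounds, it can turn a half-transfected culture into one where roughly nine cells in ten carry plasmid, while the knockdown is still active.

Then I will clear away dead cells, sensitize equal numbers of survivors, and measure the fraction of total enzyme released with and without antigen.

Only one laboratory's work backs this timing, so I will pilot it with an EGFP resistance plasmid and repeat the blot. I also want healthy control responses and a detectable effect from a known regulator before calling the protein dispensable.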